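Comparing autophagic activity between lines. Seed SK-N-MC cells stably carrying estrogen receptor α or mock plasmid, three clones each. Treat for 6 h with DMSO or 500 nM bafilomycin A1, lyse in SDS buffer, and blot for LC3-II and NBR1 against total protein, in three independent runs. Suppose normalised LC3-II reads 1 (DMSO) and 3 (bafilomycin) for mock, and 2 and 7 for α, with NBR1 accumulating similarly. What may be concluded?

LC3-II at any moment reflects both its formation and its destruction, so the doubled basal level in α cells is ambiguous by itself. They could be making more autophagosomes, or failing to fuse them with lysosomes and clear them.

The bafilomycin lanes separate these possibilities. If clearance were already blocked in α cells, inhibiting their lysosomes would add little, and LC3-II would stay near 2. If clearance were merely slow and formation normal, both lines would gain similar amounts at most once degradation stopped, leaving α at about 4 or below. Instead, α cells rise from 2 to 7, so they accumulate 5 units that would otherwise have been degraded, against 2 units in mock. The proportional rise is also similar, 3.5-fold against 3-fold, which fits a larger pool turning over at least as efficiently. A clearance defect cannot account for these numbers.

NBR1 behaves the same way, showing that a cargo receptor is reaching lysosomes along with LC3-II. Provided the pattern holds across the three clones and three runs, a quirk of one clone or blot is an unlikely explanation.

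The ERα-expressing SK-N-MC cells therefore have higher basal autophagic flux than mock cells, roughly 2.5-fold by LC3-II turnover over 6 h, with increased autophagosome formation and working lysosomal clearance.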